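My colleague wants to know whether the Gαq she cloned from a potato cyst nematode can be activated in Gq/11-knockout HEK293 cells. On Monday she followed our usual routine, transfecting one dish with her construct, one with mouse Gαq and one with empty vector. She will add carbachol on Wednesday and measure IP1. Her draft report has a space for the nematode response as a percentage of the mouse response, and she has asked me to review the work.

A zero in that space could wrongly label a functional protein inactive. Endogenous M3 serves mouse Gαq, but a nematode version may signal only when given both extra M3 and the chaperone RIC-8A. Trying them separately could lead her to reject two necessary ingredients. She should transfect again now with all three plasmids, keeping Gαq alone and each single addition for comparison, and pairing every mix with a Gαq-free control. Support is limited and mixed between labs, so she should check which mixes beat their controls, dose-dependently, in three independent transfections.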